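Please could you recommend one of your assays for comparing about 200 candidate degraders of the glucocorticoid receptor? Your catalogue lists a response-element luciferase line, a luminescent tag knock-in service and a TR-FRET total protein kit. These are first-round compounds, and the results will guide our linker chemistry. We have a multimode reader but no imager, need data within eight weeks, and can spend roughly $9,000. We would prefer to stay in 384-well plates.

I recommend the TR-FRET total protein kit. It measures loss of endogenous glucocorticoid receptor, suits 384-well plates and needs no cell engineering, which makes eight weeks realistic. First confirm that your reader supports time-resolved detection with the kit's filters.

Use a receptor-positive line such as A549, starting around 5,000–10,000 cells per well and checking signal linearity. Test 10 nM, 100 nM and 1 µM in duplicate after about 18 hours, then run full curves on the best 20. Allow roughly 2,500 wells including optimisation and controls, and get a quote for that quantity before committing your budget.

Compare linkers by both DC50 and maximum degradation, watching for a hook effect at high doses. Include vehicle, a known degrader and parallel viability measurements. Spike leading compounds into untreated lysate to check for detection interference, and confirm a few by western blot with proteasome inhibitor rescue.

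The knock-in is better for kinetics and repeated chemistry rounds, but generating it could consume much of your time and money. The response-element line is useful for functional follow-up, though it cannot distinguish degradation from antagonism.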